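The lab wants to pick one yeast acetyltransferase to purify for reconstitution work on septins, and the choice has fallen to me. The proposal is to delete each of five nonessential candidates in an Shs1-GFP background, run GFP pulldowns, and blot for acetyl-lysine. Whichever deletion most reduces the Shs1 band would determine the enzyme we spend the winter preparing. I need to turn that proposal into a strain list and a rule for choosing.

The enzyme choice rests on a loss of signal, so I need a healthy signal in the parent strain. Shs1-GFP is the wrong parent for that. With GFP at its C terminus, Shs1 gives a far weaker acetyl-lysine band than it does untagged, and I would be trying to rank five reductions from a starting point that might barely clear background. Swapping to triple-HA would leave me with a weak band too. I will keep Shs1 native and retrieve it through Cdc11.

First, I will make the five deletions in a Cdc11-GFP background. The list also needs that parent unchanged and a version lacking SHS1, which makes seven strains.

Second, I will grow independent cultures of each to the same density, lyse them cold, and bind Cdc11-GFP to anti-GFP beads. Each sample gets three 1 mL washes in ice-cold buffer with 300 mM sodium acetate and 0.5% NP-40.

Third, I will split each eluate between two 7.5% gels, one for the acetyl-lysine blot and one for silver staining. The lane without Shs1 will tell me which band to measure.

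Fourth, I will divide the Shs1 blot intensity by the Shs1 silver intensity and express that ratio relative to the parent. This matters because a deletion might simply reduce how much Shs1 comes down, and I do not want to purify an enzyme on that basis. I will be measuring only the Shs1 associated with Cdc11, which suits a project on reconstituted septin complexes.

Finally, I will rank the deletions by those ratios. If none reproducibly falls below the parent, I will widen the candidate list before anyone starts a protein preparation. Otherwise, I will recommend the enzyme whose loss gives the largest consistent drop in signal per amount of untagged Shs1.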